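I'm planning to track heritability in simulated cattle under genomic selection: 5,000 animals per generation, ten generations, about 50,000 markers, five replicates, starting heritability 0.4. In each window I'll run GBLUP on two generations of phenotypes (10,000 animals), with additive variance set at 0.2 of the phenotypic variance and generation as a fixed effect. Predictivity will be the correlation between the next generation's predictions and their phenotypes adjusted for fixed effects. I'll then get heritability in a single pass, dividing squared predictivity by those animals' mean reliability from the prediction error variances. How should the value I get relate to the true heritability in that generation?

Squared predictivity is roughly heritability times realised reliability, so the division recovers heritability only if the reliability is right. Predictivity changes little with the variance you assume, because the animals rank much the same. Reliability from prediction error variances, however, depends directly on that assumption.

Could using 0.2 instead of 0.4 matter with 10,000 records? Reliability is approximately Nh²/(Nh² + Me), where Me is the number of independent segments. Taking Me as roughly 5,000, your model would report about 0.29 when the realised value is near 0.44. The error would fade only if both approached one, and you are far from that.

Expect a substantial overestimate in the early windows, roughly 0.6 for a true 0.4. Later, selection erodes genetic variance and makes model reliabilities optimistic, so the gap should shrink and could reverse, distorting your trend.

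Feed each estimate back into GBLUP and iterate to convergence, or estimate variances by REML in each window. Then check the reliabilities against the squared correlation between predicted and true breeding values.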